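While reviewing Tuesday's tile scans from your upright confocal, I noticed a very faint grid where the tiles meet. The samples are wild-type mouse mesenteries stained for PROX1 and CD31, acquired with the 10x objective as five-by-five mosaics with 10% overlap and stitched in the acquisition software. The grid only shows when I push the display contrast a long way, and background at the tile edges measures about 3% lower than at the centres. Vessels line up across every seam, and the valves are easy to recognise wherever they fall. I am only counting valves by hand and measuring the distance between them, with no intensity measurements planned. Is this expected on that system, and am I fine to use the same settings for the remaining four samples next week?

Yes, that is expected, and you are fine to keep the same settings. The grid is mild vignetting: illumination and light collection fall off slightly towards the edge of the field, especially with a low-power objective at low zoom, and tiling repeats the pattern. A 3% drop is small and will not affect valve counts or spacing. What matters for those is accurate stitching, and your vessels line up across every seam.

For the remaining four samples, keep the objective, zoom, pixel size and 10% overlap the same. Check that the z range covers the vessels in the corners of each mosaic, since mesentery rarely lies perfectly flat, and mount each with a similar amount of stretch, which affects valve spacing directly. Count on the stitched image so that valves in the overlaps are scored once, and measure along the vessel with a segmented line, after confirming that the pixel calibration has carried over into your analysis software.

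Save the unstitched tiles too. If the grid ever shows in a figure, you can apply a shading correction, for example with the BaSiC plugin in Fiji, and restitch. Tuesday's scans can be analysed as they are.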